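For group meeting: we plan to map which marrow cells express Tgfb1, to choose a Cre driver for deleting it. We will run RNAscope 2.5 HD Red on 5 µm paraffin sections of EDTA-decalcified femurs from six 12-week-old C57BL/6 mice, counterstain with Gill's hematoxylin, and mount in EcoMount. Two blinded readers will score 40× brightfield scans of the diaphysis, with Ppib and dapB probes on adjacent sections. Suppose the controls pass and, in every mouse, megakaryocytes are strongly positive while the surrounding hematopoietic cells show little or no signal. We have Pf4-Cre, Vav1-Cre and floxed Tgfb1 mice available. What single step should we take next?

The tempting move is to cross Pf4-Cre to the floxed mice, so we should ask what the sections would really establish. Could the megakaryocyte signal be false? Endogenous phosphatase or probe sticking could produce red deposits, but either should also show with dapB. Megakaryocytes stock platelets with abundant TGF-β1, so we can accept them as true positives. Widespread RNA destruction during decalcification is also unlikely, given gentle EDTA treatment and a passing Ppib control.

The weak neighbours are harder to interpret. A megakaryocyte is polyploid and presents a huge area of cytoplasm, whereas a lymphocyte or myeloid precursor offers a thin rim around a darkly counterstained nucleus. In a 5 µm paraffin section, a modestly expressed transcript might give such a cell one dot or none, even while the more abundant Ppib passes. Leukocytes are well established producers of TGF-β1, so their apparent silence should make us suspicious. Six mice and two blinded readers would reproduce the same detection limit faithfully.

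Whether that matters depends on the arithmetic. Megakaryocytes make up well under one percent of nucleated marrow cells. If they were one in five hundred and each held a hundred times as much message as an average neighbour, they would dominate the picture while supplying only about a sixth of the transcript. We would then risk months of breeding for a Pf4-Cre deletion that leaves most marrow expression intact.

Choosing Vav1-Cre immediately would cover that possibility, but it deletes in megakaryocytes and other blood lineages together, so it would not identify the source. It also risks systemic inflammation from losing immune-cell TGF-β1, which could itself alter the marrow.

Our next step is to measure Tgfb1 by RT-qPCR in counted, sorted megakaryocyte, myeloid, lymphoid, erythroid and progenitor fractions before choosing a driver. We will weight copies per cell by each population's frequency in intact marrow, since fragile megakaryocytes are easily lost during isolation. We think substantial expression outside megakaryocytes is more likely than not.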